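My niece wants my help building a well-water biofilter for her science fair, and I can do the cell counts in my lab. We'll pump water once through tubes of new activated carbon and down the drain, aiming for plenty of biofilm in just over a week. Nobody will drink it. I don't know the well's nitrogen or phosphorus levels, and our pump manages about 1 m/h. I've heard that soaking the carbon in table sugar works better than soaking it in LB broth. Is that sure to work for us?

No, though sugar is the first thing to try. In low-carbon groundwater with about 5 mg nitrogen and 40 µg phosphorus per litre, sucrose on coal-based carbon gives around five times LB's top-layer biofilm near day eight. That advantage hasn't been established for poorer water or a flow as slow as ours, so we'll make the comparison her project.

Jars would be easier, but they could mislead us. Mineral shortage can hold sucrose back in a closed vessel, letting LB win there with the very water in which it loses under flow. We need real columns.

1. I'll plan replicates of four treatments: unloaded carbon, LB, sucrose, and sucrose with trace nitrogen and phosphorus in the feed.
2. We'll shake washed, dried carbon in sterile sucrose at 5.9 g/L, using 4 mL per gram, for 24 hours at room temperature and 150 rpm. The LB portion gets the same handling in sterile LB.
3. I'll calculate uptake as the fall in dissolved organic carbon concentration times the volume, divided by dry mass. Sucrose should give about 10 mg carbon per gram.
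4. We'll shake the granules in sterile purified water for 24 hours, pack the tubes, and feed them upward, once through, at our 1 m/h.
5. On days four and eight, we'll collect effluent and top-layer granules. I'll sonicate 1 g of wet carbon in 10 mL water for 30 seconds, stain with SYBR Green I, and count by flow cytometry, reporting cells per dry gram. I'll count the effluent too, since sucrose columns can shed extra cells for about two weeks.

The boost is temporary, so we'll start the display filter eight days before the fair. We'll use plain sucrose if it wins, sucrose with nutrients if it needs them to win, and LB if sucrose loses both ways.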